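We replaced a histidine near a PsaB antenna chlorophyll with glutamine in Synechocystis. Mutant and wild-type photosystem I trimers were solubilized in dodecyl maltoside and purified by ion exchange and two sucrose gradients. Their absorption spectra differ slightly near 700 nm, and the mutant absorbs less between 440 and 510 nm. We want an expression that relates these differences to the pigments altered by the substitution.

Most people would simply subtract the chlorophyll-normalized spectra. But each spectrum is S = P + cL, where P represents integral pigments and cL represents an amount c of loose carotenoid, which can survive two gradients. Mutant minus wild type is therefore D = ΔP + ΔcL, so unequal carryover imitates a mutation effect at 350–520 nm.

Gentle purification lowers c while sparing P. Run both samples through another mild sucrose gradient and overlay D from before and after. Assign only persistent features to ΔP. If the carotenoid signal merely shrinks, repeat until it levels off.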